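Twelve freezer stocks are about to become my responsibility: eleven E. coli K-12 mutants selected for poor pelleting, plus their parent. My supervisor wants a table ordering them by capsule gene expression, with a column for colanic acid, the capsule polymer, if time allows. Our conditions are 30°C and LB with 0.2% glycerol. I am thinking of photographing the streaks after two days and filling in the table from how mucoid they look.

The photographs cannot fill either column. With poorly pelleting K-12 mutants in this medium at this temperature, the most mucoid streak belongs to the strain with the least capsule gene expression in broth. Less mucoid strains can exceed it several times over at 24 hours. Shedding of polymer is the likely reason, although that strain might simply make more on agar. Either way, I need quantitative reverse-transcription PCR.

I will start broths in the same medium as the plates, at 30°C, and take both exponential and 24-hour samples. One time point would hide any change of rank.

Next comes the harvest. Polymer attached to these cells holds them in suspension, so routine decanting can throw them out. I will read starting turbidity, spin 1 ml for 10 minutes at 3,300 × g, and read again at mid-depth, running the parent too. Where clearing and pellet match the parent's, I will use at least that spin. Elsewhere I will hold on to the liquid and try a longer, faster run. I must then confirm recovery, as cells can stay up even after 30 minutes at 15,000 × g.

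From the RNA I will measure threshold cycles (Ct) for the capsule gene wza and for 16S rRNA. Provided both products roughly double each cycle, the table entry is 2^−ΔΔCt, where ΔΔCt is the mutant's wza-minus-16S Ct difference less the parent's.

The polymer column needs its own assay, because a wide transcript gap can go with a narrow polymer gap. I will boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Then I will measure the polymer's fucose against standards, using sulfuric acid and cysteine at 400 nm. For the shed portion, I will process just the clear top zone of an unboiled aliquot spun for 30 minutes at 15,000 × g. I will skip 0.45 µm filters, which hold the polymer back.

I will order the table by wza, separately for each growth stage.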